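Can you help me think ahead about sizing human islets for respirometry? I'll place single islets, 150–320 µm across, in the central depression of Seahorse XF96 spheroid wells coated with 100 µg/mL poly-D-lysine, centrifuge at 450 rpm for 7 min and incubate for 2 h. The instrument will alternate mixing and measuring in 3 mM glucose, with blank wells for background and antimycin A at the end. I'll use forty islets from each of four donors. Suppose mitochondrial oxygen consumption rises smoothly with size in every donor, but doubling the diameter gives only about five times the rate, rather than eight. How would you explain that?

Fivefold per doubling means respiration scales roughly as diameter to the power 2.3, so the larger islets consume about 60% as much oxygen per estimated volume. That fits oxygen-limited or damaged cores, and any flattening of large islets would add to it by overstating their volume.

Mixing could distort the curve if it displaced islets, but it would have to shift the large ones preferentially and progressively. Yours are spun into a coated depression and allowed to attach, and occasional escapes would produce outliers or abrupt drops. A smooth trend in all four donors makes movement unlikely. Larger islets really do respire less per estimated volume here, so size-match your comparisons.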